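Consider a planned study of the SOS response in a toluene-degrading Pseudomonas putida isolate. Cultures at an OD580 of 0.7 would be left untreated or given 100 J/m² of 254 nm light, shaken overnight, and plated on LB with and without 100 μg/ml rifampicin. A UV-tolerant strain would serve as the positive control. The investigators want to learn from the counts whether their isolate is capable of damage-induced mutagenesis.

Let N cells be exposed to dose d, with surviving fraction S(d). Let b be the background resistant fraction and m(d) the chance that a survivor founds a newly resistant lineage. The expected number of new lineages is N × S(d) × m(d). Assuming equal regrowth, induction is roughly 1 + m(d)/b, provided enough lineages exist to be sampled.

A flat result thus has two conceivable sources, with neither the clear favourite: S may be so small that hardly any new lineages remain, or m may itself fall under heavy damage.

In practice, growing P. putida shows responses at 5 J/m² that are diminished or invisible at 100. The control has its own S and m, so its success cannot validate the isolate's negative.

The design must therefore vary d. Apportion at least three independent cultures among 0, 5 and 100 J/m², alongside controls with and without Pol V. Measure S immediately. After regrowth, calculate F = (resistant cells per ml)/(viable cells per ml), and take F(d)/F(0) as induction.

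Conclude that the isolate is mutable if either dose gives a clear rise, without inferring Pol V. If neither does and the controls work, test more doses.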